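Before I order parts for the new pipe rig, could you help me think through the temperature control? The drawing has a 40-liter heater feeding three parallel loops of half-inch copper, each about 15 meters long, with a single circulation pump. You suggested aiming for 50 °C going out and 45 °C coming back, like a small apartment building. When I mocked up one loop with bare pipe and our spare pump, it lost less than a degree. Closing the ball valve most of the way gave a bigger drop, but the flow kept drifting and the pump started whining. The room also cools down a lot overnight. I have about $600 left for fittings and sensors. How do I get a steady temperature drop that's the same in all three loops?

Run each loop at a much lower flow, and give the pump a bypass. Your mock-up behaved normally: 15 meters of bare half-inch copper loses roughly 200 W at these temperatures, so a 5 °C drop needs only about 0.5 to 0.6 L/min. A nearly closed ball valve controls that poorly and chokes the pump.

Put the ball valve in a bypass from the supply manifold back to the heater, so the pump can move several liters per minute. Give each return a needle valve and a hot-water-rated rotameter covering about 0.1 to 1 L/min. Insulate the manifolds, leave the loops bare and equally spaced, and vent the high points, because trapped air also causes drift and whining.

Steady flow won't fix the nights, since a room that cools by 5 °C adds about 1 °C to the drop. I would put the loops side by side in a simple enclosure, with a thermostat-controlled exhaust fan holding it a few degrees above the warmest room temperature. The pipes supply the heat, and a small mixing fan evens it out. Check that the heater can sustain about 600 W plus tank losses, and use a digital controller if its thermostat swings, keeping the safety cutout and relief valve in place.

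Allow roughly $270 for valves and meters, $70 for a logger and five DS18B20 probes (supply, three returns and air), $150 for the enclosure and controls, and the rest for fittings. Compare the probes in one stirred 50 °C bath first, since they can disagree by half a degree, then strap the pipe probes under insulation.

Before buying all three sets, log one loop overnight. A drop that follows air temperature points to the enclosure, while one that wanders independently points to flow. If you eventually need tighter control or realistic pipe velocities, run faster and cool each return through a coil in a shared, temperature-controlled bath.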